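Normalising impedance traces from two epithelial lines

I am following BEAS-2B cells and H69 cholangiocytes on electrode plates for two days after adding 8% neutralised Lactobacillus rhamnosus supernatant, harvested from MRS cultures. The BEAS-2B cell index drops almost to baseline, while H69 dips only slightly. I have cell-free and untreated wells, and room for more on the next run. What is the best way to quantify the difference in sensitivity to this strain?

Most people would add 8% MRS wells and divide one trace by the other, but that fails if broth alone drives the index near baseline. You would be dividing two remnants. By MTT, roughly 3% MRS can halve the BEAS-2B signal within a day, and H69 tolerates about ten times more. Switching to electrodes does not spare the cells that exposure.

Use the next run to find a shared dose. Give both lines pH-matched sterile broth and supernatant in parallel at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. At your chosen endpoint, calculate 100 × (treated index − cell-free index)/(untreated index − cell-free index).

Keep only doses where broth leaves both lines at around 90% or higher. That may mean less than 1%, especially at 48 hours. There, divide the supernatant value by its broth partner and compare lines, displaying the untreated traces too. Matching broth and supernatant traces demonstrate no bacterial effect.

The MTT figures are thinly supported, and impedance also reflects attachment, so let your own traces set the cutoff.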